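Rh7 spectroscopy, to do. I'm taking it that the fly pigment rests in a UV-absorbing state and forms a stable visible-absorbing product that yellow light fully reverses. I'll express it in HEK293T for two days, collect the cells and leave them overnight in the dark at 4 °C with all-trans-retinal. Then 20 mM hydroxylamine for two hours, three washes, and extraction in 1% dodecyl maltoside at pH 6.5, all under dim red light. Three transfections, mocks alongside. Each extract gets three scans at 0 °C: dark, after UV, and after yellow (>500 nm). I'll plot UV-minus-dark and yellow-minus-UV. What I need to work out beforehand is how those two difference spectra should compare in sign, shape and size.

The two difference spectra would be mirror images only if yellow light returned the sample to its starting state. Here, the dark sample need not be the resting pigment. The UV-absorbing resting state, R, contains 11-cis chromophore, whereas the visible-absorbing product, M, contains all-trans. Harvested cells kept cold and dark should isomerise little retinal, so whatever pigment forms from all-trans-retinal should be mainly M. Mock subtraction cannot correct that difference in starting state.

Starting from M, UV light produces a mixture, because M also absorbs somewhat in the UV and the R formed is driven back again. If a fraction f remains as M, UV-minus-dark equals (1 − f)(R − M). Yellow light then converts the remainder to R, so yellow-minus-UV equals f(R − M). Stray cis isomer would reverse the first sign only if it left the dark sample with less M than the UV mixture contains, and true mirror images would require virtually no M at the start.

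The other concern is yield. Direct binding of all-trans-retinal is plausible for a bistable opsin, but two hours in hydroxylamine may strip chromophore from M. The extent needs testing with an untreated aliquot. Partial loss would shrink both spectra together, while complete loss or failure to bind would leave both resembling the mocks.

Provided pigment survives, the spectra should have the same sign and shape, each showing a visible loss and a UV gain with the same crossing point. Their sizes should stand in the ratio (1 − f) to f. Since UV should favour M, UV-minus-dark will probably be small, perhaps nearly flat, and yellow-minus-UV larger. To obtain equal and opposite spectra, reconstitute with 11-cis-retinal, or give saturating yellow light before the first scan.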